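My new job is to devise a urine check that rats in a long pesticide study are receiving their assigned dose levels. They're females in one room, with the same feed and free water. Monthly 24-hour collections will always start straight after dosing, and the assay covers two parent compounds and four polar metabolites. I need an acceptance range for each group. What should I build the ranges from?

Sampling time is what people usually fret about, and the fixed start and full-day window dispose of it. Those same controls, however, make me doubt the value of further normalising. Once a source of variation has been mostly designed out, a factor meant to offset it may chiefly supply fresh noise.

If I used amounts, every incomplete collection would resemble an underdose, while I'd probably be removing only a little dilution. Ranges could broaden and overlap, letting a misdosed rat pass.

For rats housed like these, multiplying by volume can loosen the link to dose for most analytes. From the little that's known, even polar metabolites benefit marginally or get worse, so I can't treat their spread as mostly water.

I'll build the ranges from concentration, using collections after verified doses. I'll check volume for a dose trend, then regress log concentration on log volume after removing group means. Only analytes with slopes below −0.5 will be considered for conversion, and they'll need a convincing bootstrapped gain in fit, with neighbouring doses at least as well separated.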